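Does looking through the same window guarantee the same view? In a growing minipig, the skull thickens and remodels while the brain tilts within it. Labelled cells near the outer edge of a surgical opening can end up beneath bone, so a later inspection suggests that their label has failed. More generally, an unchanged procedure can deliver a different part of the subject each time.

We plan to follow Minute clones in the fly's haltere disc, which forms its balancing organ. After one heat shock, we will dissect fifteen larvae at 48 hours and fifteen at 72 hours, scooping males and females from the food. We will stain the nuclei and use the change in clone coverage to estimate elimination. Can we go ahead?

Nothing ensures that the two visits sample the same kinds of animal, and any turnover between unlike kinds will be read as change over time. The scoop is our window, and the sexes are the regions moving in and out of view. A surgeon can search beneath the rim afterwards, but we must record sex before discarding the larva.

In wing discs, Minute cells cover substantially less of the pouch in males, although border apoptosis shows no detectable sex difference. If halteres follow suit, a male-rich second scoop would exaggerate elimination. That needs checking, because the mechanism is unknown and the direction may differ between tissues.

Sex the larvae at both times, and compare brothers and sisters from the same vial to look for a gap. Calculate the change in coverage within each sex, and measure death at clone borders separately before attributing any decline to competitive killing.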